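How much of a reading belongs to the thing being measured?

In NMR of fecal extracts, a metabolite is quantified by the area under its peak. A broad hump, probably from leftover macromolecules, gets counted too. Weak peaks are inflated most, and groups with different humps can seem to differ in metabolism.

In calcium imaging through a mouse's skull, brightening is read as neural activity. Yet running can brighten even a calcium-insensitive label, possibly because vessels narrow and less blood absorbs the light. In both cases, one channel has two contributors, and the target gets all the credit.

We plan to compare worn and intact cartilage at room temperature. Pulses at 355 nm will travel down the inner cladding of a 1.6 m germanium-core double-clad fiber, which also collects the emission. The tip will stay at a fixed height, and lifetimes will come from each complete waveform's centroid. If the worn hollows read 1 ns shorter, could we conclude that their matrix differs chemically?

The excitation crosses material that can itself emit into the detector. Such an extra contribution matters most where the target is weakest, so it can create a difference between groups.

| Case | Target | Other contributor | False finding |
|---|---|---|---|
| NMR | Metabolite | Broad hump | More metabolite |
| Brain | Calcium | Blood absorption | Activation |
| Cartilage | Matrix emission | Fiber fluorescence | Shorter lifetime |

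Hollows lie farther from the tip and may return less light. Raising the fiber's share by about six percentage points would explain the whole nanosecond, so chemistry remains unresolved.

Unlike the other two backgrounds, this one can be separated by arrival time. The fiber glows mainly at its launch end, giving an early burst, and cartilage light follows one round trip later, about 16 ns. Open a time gate in the valley between them, include five to seven lifetimes, and recalculate. Interpret a remaining difference only if saline is flat inside the gate and the lifetime holds steady as tip height changes.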